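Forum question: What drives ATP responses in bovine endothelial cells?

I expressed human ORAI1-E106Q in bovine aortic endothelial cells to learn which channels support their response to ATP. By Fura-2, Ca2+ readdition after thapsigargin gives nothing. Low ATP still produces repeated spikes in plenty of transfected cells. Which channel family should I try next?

Best answer: Keep ORAI on your list. A pore mutant can erase the visible add-back while apparently admitting enough Ca2+ to refill stores between spikes. That explanation is inferred from carbachol-stimulated HEK293 cells. In HSG salivary cells, E106Q largely stops oscillations, so your endothelium needs its own calibration.

Find an ATP dose at which most controls oscillate in 2 mM Ca2+. Image controls, mutant cells and a zero-entry reference, such as controls in 5 µM Gd3+, in one session. Most importantly, put 5 µM Gd3+ on the spiking mutant cells. If they stop, leftover entry was probably supporting them. Gd3+ is not ORAI-specific, so deleting all three isoforms would give a firmer assignment.

Finish with thapsigargin to compare each cell's spiking with its maximal entry. Count plateaus, oscillators and nonresponders per coverslip, and measure frequency, because partial block can turn plateaus into spikes. Where spiking fades, repeat with 1 mM Gd3+ to block extrusion too. Recovery indicates that release and reuptake still work.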